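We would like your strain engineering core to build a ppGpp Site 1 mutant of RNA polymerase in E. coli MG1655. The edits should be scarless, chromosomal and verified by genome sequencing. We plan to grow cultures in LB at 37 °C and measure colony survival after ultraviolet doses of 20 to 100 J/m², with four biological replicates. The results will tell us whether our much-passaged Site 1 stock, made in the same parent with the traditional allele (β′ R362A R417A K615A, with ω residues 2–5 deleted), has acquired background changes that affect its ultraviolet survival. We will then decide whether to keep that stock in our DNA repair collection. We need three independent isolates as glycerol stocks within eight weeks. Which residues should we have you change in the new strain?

The obvious choice is to rebuild the traditional allele exactly, but I want to consider whether a cleaner Site 1 design would serve you better.

The β′ substitutions might affect polymerase in ways beyond ppGpp binding, and deleting ω residues 2–5 might alter ω abundance or function. Since rpoZ lies upstream of spoT and recG, an effect on downstream expression could conceivably influence ultraviolet survival too. Those possibilities would matter if you were attributing a phenotype specifically to ppGpp binding. You are asking whether your old stock has acquired background changes, and any side effects of the allele will be shared if the edits match. Choosing different residues would confound allele with background.

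Could the new strain pick up its own mutations or suppressors? It could, but genome sequencing and three independent isolates cover that. Could the parent explain a difference? Both strains come from the same one. A marker or scar in the old stock, if it has any, would be absent from the scarless rebuild, so a difference would not necessarily have arisen during passage. That affects how you interpret a mismatch, but not which residues to change.

Would a weak ultraviolet phenotype undermine the comparison? I don't think so, because the test is whether old and new strains differ across your dose range, whether or not either differs from wild type.

Have us make β′ R362A, R417A and K615A in rpoC and delete ω residues 2–5 in rpoZ, matching the original codons where known, in three independent isolates. I am highly confident that this is the right comparator. I expect the new isolates to agree with one another, and a reproducible departure by the old stock would point to its background and justify replacing it.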